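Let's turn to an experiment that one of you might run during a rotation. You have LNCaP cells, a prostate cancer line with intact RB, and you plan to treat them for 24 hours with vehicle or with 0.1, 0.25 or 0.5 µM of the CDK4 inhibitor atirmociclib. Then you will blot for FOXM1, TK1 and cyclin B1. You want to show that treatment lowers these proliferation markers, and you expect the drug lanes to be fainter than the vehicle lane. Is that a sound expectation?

Yes, it is. Inhibiting CDK4 leaves RB less phosphorylated, RB holds E2F in check, and the cells make less of these proteins.

Some of you will remember that this drug can surprise people. Take RB-proficient prostate cancer cells up to 4 µM for a day, and several markers climb part of the way back. Anyone using that concentration as their strongest suppression has to compare it with lower ones and look at DNA content before building on it.

Now look at the concentrations in our plan. The highest is half a micromolar, eight times lower. The whole series lies in the range where atirmociclib suppresses these proteins, and all we are asking is whether treated cells have less than vehicle cells. We have no reason to enlarge the experiment.

So match the DMSO across wells, prepare three independent replicates, load equal protein and keep your exposures unsaturated. Normalise each band to the loading control and express it relative to vehicle. Run the four lanes as planned, and read the weaker bands as suppression.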